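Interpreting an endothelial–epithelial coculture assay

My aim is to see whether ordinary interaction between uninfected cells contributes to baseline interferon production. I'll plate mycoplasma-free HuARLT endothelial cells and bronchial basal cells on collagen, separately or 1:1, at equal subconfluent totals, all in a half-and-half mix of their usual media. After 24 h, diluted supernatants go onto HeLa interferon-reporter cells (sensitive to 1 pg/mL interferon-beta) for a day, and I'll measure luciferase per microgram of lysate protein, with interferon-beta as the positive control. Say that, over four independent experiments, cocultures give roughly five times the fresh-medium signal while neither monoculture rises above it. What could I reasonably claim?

Your monocultures share the collagen, mixed medium and total cell number, so none of those alone explains the rise. Simply averaging two background signals would give background.

One alternative is that dying cells release nucleic acids that trigger interferon. Ordinary plating death also occurs in the monocultures and produces no detectable signal there. You would need substantial death specific to mixing, or one line responding strongly to the other's debris. Neither is the likeliest explanation in subconfluent, mycoplasma-free cultures after only 24 h, although a viability measurement would help before you describe the cells as healthy.

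The reporter also measures activity rather than molecular identity. Interferon is much the likeliest cause of a fivefold response, and receptor blockade or interferon-beta neutralisation would establish which kind.

You can reasonably claim that coculturing these two uninfected cell types elicits soluble interferon-like activity that neither releases detectably alone. That supports a contribution of cell interaction to baseline interferon production in this model. It does not yet identify the producing cell, show that contact is required or establish the same behaviour in tissue, and fivefold luciferase does not mean fivefold interferon.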